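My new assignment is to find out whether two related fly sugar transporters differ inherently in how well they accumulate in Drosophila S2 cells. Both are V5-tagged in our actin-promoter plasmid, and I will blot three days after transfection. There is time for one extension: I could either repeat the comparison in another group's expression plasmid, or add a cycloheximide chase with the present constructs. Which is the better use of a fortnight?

Unequal antibody affinity is the obvious worry, but I'll detect both through the same tag. What bothers me more is that two different candidates get just one set of working conditions, chosen for neither. Whichever happens to lie nearer its optimum will look better. I remember this from pectate lyases, enzymes that soften plant tissue: compare them in one buffer, and a powerful enzyme that prefers another pH can seem useless.

My shared condition is the plasmid. If it suits one transporter's coding sequence poorly, I'll underrate that protein, then run a chase to explain a shortage that our construct created. In mammalian cells, a large gap between relatives can disappear on changing vectors, possibly through interplay between the 5′ untranslated region and the coding sequence. That evidence is narrow, and for fly cells I have only a suspicion.

Still, I can't assume that a common backbone cancels out, so the second plasmid comes first. I'll check that its 5′ untranslated region really differs, then transfer both inserts with their tags and start-codon contexts intact. All four constructs will go into cells together, from two DNA preparations each, with lysate dilutions to keep the bands quantifiable. I'll calculate the transporter ratio within each plasmid, and book the chase only if a gap holds in both.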